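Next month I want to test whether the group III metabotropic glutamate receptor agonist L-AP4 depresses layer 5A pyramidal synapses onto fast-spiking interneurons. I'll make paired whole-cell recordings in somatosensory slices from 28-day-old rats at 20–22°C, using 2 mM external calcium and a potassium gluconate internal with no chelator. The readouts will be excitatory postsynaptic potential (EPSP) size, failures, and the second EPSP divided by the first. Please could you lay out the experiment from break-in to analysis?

Each EPSP reflects the transmitter released by one spike in the pyramidal cell you have patched, and at this rat connection that release increases during recording. With no drug present, EPSPs nearly double over 20–30 minutes before levelling off, failures thin out, and the second-to-first ratio declines. Washout by the pipette and repeated stimulation are both possible explanations. An early baseline, generally fine for layer 2/3 pairs, could therefore mask depression by L-AP4 on all three readouts.

1. Patch the interneuron first. Call pyramidal break-in time zero and start promptly, since a long search while holding that cell could make you miss the rise.

2. Evoke two spikes at 10 Hz every ten seconds throughout. Reject any recording whose access resistance changes by more than 15%.

3. Leave about five pairs untreated for 50 minutes. Plot EPSP size against time, and compare all three readouts between minutes 0–10 and 40–50.

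4. In experimental pairs, record and stimulate for a full 30 minutes before beginning the baseline. This step makes the greatest difference to your answer.

5. Collect 50–100 baseline sweeps and confirm that they are flat. Sixty will take you to minute 40. If they still slope upward, withhold the drug and extend the recording.

6. Apply L-AP4 or vehicle for a fixed period, interleaving the groups and matching their recording times and stimulation.

7. Divide each pair's mean first EPSP during treatment, including failures, by its plateau baseline. Compare this value between groups, along with the changes in failure rate and ratio.

8. Present the first ten minutes separately. By the plateau, the synapse has lost most of the facilitation, meaning a ratio above one, that it initially shows at this age.

Use the opening minutes to describe the connection, and judge L-AP4 against the flat baseline taken after minute 30.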